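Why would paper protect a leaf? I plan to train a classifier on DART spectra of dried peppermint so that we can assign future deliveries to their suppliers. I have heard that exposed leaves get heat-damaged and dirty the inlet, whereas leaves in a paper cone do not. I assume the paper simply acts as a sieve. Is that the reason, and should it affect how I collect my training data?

Bare dried leaves do shed and suffer heat damage, and the cone prevents visible signs of both. Particle trapping and heat spreading are the likely explanation, though gentler gas flow or steadier mounting could also account for it.

Either way, debris could carry one supplier's ions into another's spectra, and your classifier could learn them. Accept the usual drop in signal-to-noise. Fold filter paper in half twice, put the peppermint in the tip, clamp it shut and centre the tip on the gas axis. Collect both training spectra and future deliveries that way.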